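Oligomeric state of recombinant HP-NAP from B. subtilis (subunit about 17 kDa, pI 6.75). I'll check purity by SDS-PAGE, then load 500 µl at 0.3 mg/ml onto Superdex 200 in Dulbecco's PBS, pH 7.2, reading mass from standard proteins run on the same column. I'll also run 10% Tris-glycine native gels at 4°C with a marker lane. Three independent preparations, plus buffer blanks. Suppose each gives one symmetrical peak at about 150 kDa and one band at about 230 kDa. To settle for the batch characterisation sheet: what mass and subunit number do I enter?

Dividing by 17 kDa gives about 9 subunits from the column and 13 to 14 from the gel, but neither method measures mass directly. Gel filtration reports hydrodynamic size relative to the standards and can read low if the protein is compact or retarded by the matrix. Mobility on a single-percentage native gel depends on charge as well as size, and a protein with a pI of 6.75 may run more slowly than acidic markers and appear heavier. Three preparations would reproduce these biases, and averaging the two values would not correct them.

HP-NAP belongs to the Dps family and forms a shell of twelve subunits, giving about 204 kDa. Both observations are compatible with that, and the single peak and band support one predominant species. Measuring this batch's stoichiometry would require SEC-MALS or sedimentation equilibrium.

Entry: "Single oligomeric species, consistent with the expected dodecamer (12 subunits, calculated mass about 204 kDa). Apparent mass about 150 kDa by gel filtration and 230 kDa by native PAGE. Absolute mass not measured."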